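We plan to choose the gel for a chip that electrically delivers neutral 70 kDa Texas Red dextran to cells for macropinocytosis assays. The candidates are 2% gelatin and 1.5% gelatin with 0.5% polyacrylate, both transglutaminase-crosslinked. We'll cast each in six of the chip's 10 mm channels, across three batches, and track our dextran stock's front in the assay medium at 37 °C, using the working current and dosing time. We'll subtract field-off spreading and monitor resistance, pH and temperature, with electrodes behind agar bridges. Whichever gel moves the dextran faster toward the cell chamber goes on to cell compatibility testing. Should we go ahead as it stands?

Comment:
Since the dextran is neutral, we should first be clear about why it would move at all. The mechanism is electroosmosis, in which counterions around fixed charges in the gel drag water along under the field. Gelatin has little net charge near neutral pH, while polyacrylate adds many carboxylates and should drive flow toward the cathode. Texas Red may give the conjugate a slight charge, but we're tracking our own stock toward the actual cell chamber, so any electrophoretic contribution belongs in the result.

Could the medium erase the difference? Salt screens fixed charge, and calcium and magnesium bind polyacrylate, which can also alter swelling and the passage of a 70 kDa coil. That would worry us if we were extrapolating from dilute buffer or a slab gel. Here we have the real medium, channels, current and dosing time, so those effects are part of the performance being compared. Diffusion should cover only a fraction of a millimetre in an hour, and the field-off subtraction accounts for it.

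We also wondered about stability. Plain gelatin would melt at 37 °C, but both candidates are crosslinked. Transglutaminase doesn't attach polyacrylate covalently, so some could migrate, yet any loss that impairs delivery within a dose will count against that gel in this very test. Six channels across three batches should expose inconsistent casting. Agar bridges keep electrode products at a distance, and the resistance, pH and temperature records would reveal drift.

That leaves the possibility that the faster gel disturbs the cells, through leached polymer, calcium depletion or flow affecting macropinocytosis. This matters for the finished chip, but the winner is only advancing to compatibility testing, where such questions belong. We're confident that the comparison measures what this decision needs, and we'll run it as written.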